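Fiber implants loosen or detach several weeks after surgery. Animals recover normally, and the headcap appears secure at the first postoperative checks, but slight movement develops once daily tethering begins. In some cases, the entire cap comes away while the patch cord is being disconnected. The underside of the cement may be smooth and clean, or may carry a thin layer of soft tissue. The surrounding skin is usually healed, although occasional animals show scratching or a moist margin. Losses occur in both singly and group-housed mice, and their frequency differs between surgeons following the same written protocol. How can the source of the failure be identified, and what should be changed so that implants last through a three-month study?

The likeliest cause is a poor bond to the skull, which tethering then exposes. Differences between surgeons point to skull preparation, and the underside of each cap helps identify the fault.

Smooth, clean cement suggests that the bone was wet or unroughened, or that the cement was applied after it began setting. Soft tissue suggests leftover periosteum, although tissue also grows beneath an already loose cap. A moist margin suggests cement over skin or infection, and needs veterinary attention. Tally these findings by surgeon, then watch the best and worst performers operate to catch what the protocol omits.

Have everyone remove all periosteum, clean briefly with 3% hydrogen peroxide, rinse, stop any bleeding and dry completely. Crosshatch and etch the bone, then apply an adhesive cement such as C&B Metabond over a broad area before building up with acrylic, which bonds poorly by itself. Keep the cap low and off the skin. If losses continue, add two anchor screws in separate skull plates.

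Reduce the load as well. Hold the cap while easing the sleeve off, replace tight sleeves, and use a freely turning rotary joint. Magnetic or quick-release connectors help if disconnection still takes force.

Before the study, test a few mice per surgeon through six weeks of daily tethering. Stop tethering any animal whose cap moves, since cementing over it rarely holds.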